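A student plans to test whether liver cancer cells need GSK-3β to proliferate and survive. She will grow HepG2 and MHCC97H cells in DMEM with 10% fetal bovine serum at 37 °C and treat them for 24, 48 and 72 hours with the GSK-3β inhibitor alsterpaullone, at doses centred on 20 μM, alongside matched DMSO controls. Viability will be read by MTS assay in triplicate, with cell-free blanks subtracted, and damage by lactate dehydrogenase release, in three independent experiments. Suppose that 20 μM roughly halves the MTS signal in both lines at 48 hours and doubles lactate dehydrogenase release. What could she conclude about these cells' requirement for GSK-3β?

She could conclude that 20 μM alsterpaullone reduces viable cell mass and damages both lines, but not that they require GSK-3β.

The difficulty is selectivity. Alsterpaullone also inhibits cyclin-dependent kinases, including CDK1 and CDK2, at submicromolar concentrations in enzyme assays. Competition from ATP and binding to serum weaken it in cells, but 20 μM is high enough that substantial CDK inhibition should be expected. That alone can arrest division and trigger cell death, lowering the MTS signal and releasing lactate dehydrogenase even if GSK-3β is dispensable. The drug inhibits GSK-3α as well. DMSO controls and repeats cannot separate these explanations, and agreement between the lines adds little because both need CDKs to divide.

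To test the requirement, she should deplete or knock out GSK-3β with two independent reagents and rescue any defect by restoring the kinase. A more selective GSK-3 inhibitor such as CHIR99021, at doses just sufficient to stabilise β-catenin or reduce glycogen synthase phosphorylation, would add support. If alsterpaullone still kills cells lacking GSK-3β, it is acting through other targets.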